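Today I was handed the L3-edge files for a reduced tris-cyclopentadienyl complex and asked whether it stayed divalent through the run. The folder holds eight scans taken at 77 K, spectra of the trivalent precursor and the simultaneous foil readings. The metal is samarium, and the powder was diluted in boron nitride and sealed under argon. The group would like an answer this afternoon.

The white-line shift on reduction depends on which orbital takes the electron. With 4fⁿ5d¹ ions such as Ho(II), it is tiny, and I would need second derivatives to see whether the trivalent shoulder had vanished. But this is samarium, whose divalent ion is 4f⁶5d⁰. Its peak falls 7–8 eV below the trivalent one, and it keeps the shoulder anyway. I can simply compare peaks. I will calibrate, normalize and overlay the scans, then check for a Sm(III) peak at the precursor's energy and for any growth with time.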